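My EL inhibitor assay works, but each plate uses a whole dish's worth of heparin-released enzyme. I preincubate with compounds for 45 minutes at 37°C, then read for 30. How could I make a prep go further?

I'd shorten and cool the preincubation first. EL loses activity at 37°C, so much of your prep may be gone before you add substrate. Compare your current conditions with 15 minutes at room temperature across a twofold enzyme dilution series, reading both at 37°C. Take the lowest amount that gives linear rates and a Z' above 0.5. Recheck a few IC50s, since slow-binding or covalent inhibitors can look weaker after a shorter preincubation.

If you need further savings, try these:

- Work out your heparin carryover, since around 1 U/ml can speed EL's decay at 37°C. If you're near that, try releasing with 0.1 U/ml and compare the activity left after preincubation. Match heparin across compound and control wells.
- Halve the reaction volume in black half-area plates, or use 20 to 25 µl in 384 wells, keeping concentrations the same.
- Read kinetically and fit the initial slope, which tolerates a smaller signal than a single endpoint.
- Keep the enzyme on ice in low-binding tubes and dilute it at the last moment. Test 0.01 to 0.1% fatty acid-free BSA as a carrier, bearing in mind that it binds lipophilic compounds.
- Refeed the cells after heparin release and try a second harvest the next day.
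- Pool harvests and snap-freeze single-use aliquots with 10% glycerol at -80°C, after checking that a trial aliquot survives thawing.

If your compounds need the full 45 minutes, keep the time and lower only the temperature.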